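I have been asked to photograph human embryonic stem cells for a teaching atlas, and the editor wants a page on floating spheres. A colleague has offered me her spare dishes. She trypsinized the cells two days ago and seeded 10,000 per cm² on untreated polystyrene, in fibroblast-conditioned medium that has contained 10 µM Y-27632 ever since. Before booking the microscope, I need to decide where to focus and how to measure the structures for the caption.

Her dishes will probably give me separate, attached cells. Sustained ROCK inhibition by Y-27632 weakens myosin II-dependent junctions, and in conditioned medium it also lets sparse cells attach to untreated plastic and self-renew. The combination matters, since this dose leaves colonies intact on Matrigel, while switching to mTeSR prevents attachment to bare plastic. The evidence is limited, so I will check by focusing on the bottom and rocking the dish. For spheres, I will request about ten million cells per untreated 10 cm dish, in unconditioned medium without inhibitor.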